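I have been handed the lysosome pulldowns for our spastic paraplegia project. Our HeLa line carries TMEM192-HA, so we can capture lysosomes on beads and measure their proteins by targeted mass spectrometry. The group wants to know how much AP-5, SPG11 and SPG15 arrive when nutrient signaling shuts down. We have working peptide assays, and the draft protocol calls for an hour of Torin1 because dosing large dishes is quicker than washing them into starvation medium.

My first instinct is to confirm that phospho-S6K falls and treat the drug sample as starved. That would probably give me the wrong sign. Starvation releases mTORC1 from lysosomes and recruits this complex. Inhibitors trap mTORC1 there, and within an hour the complex drops below its fed level. The phosphorylation blot cannot separate those states.

I will start by writing down activity, Rag state and location separately. Fed cells have active kinase on lysosomes, with RagA loaded with GTP. Starved cells have inactive, dispersed kinase, with RagA shifted toward GDP. Drugged cells should keep their fed Rag state and hold inhibited kinase on lysosomes. I therefore expect less complex on the beads after the drug.

Next, I need four one-hour arms: vehicle, starvation, 250 nM Torin1 and 200 ng/ml rapamycin. Parallel coverslips stained for mTOR, LAMP1 and tagged SPG15 will tell me whether mTOR disperses only with starvation.

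I also need room to see a loss. An hour of 100 nM wortmannin will define the floor, since recruitment requires PI3P. Faint GFP on the coverslips may need antibody amplification.

For the beads, I will normalize each subunit to lysosomal membrane proteins, then divide treated by vehicle within each replicate. For the coverslips, I will take the same ratio of mean puncta per cell, using one threshold and keeping empty cells. Overall brightness would mislead me, because released protein lights up the cytosol.

Finally, I will repeat the drugs after RAPTOR knockdown, which should prevent the loss if trapped mTORC1 causes it. That rescue is not established, and competition remains a hypothesis. RAPTOR knockdown alone does not visibly boost recruitment, GDP-locked RagC recruits both complexes, and direct Rag binding is unproven. I will not extend my prediction to longer treatments, other lines or every Rag partner, since TFEB accumulates on lysosomes with Torin1.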